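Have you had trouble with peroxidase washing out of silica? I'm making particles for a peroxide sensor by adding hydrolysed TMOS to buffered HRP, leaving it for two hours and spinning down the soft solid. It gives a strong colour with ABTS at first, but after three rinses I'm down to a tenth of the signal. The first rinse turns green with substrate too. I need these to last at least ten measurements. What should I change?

Leaching is a common problem with HRP, and your green rinse makes it the likeliest explanation. After two hours the silica is still soft and open, and HRP is fairly small, with little attraction to silica at neutral pH. I'd start with a denser gel and longer ageing.

First, spin that rinse hard, around 15,000 g for ten minutes, and assay the top of the liquid. Activity that stays in solution indicates free enzyme. If it pellets, you're discarding fine particles and need a harder spin or a supporting membrane.

For free enzyme, try these in order:

1. Let the whole mixture gel. Start with equal volumes of hydrolysed TMOS sol and HRP in 50 to 100 mM phosphate at pH 7, mixed cold. Age it sealed at 4 °C for 24 to 72 hours, then crush and wash it. Avoid grinding very finely, which exposes more enzyme.

2. If it still leaks, raise the silica concentration or partly dry the gel to tighten the pores, accepting a slower response. More TMOS brings more methanol, so evaporate some from the sol before adding enzyme.

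3. For the most dependable retention, attach the HRP covalently. Treat silica with about 2% APTES, wash, activate with 1 to 2.5% glutaraldehyde for an hour, wash thoroughly, then incubate with about 1 mg/mL HRP overnight at 4 °C. Use phosphate, since Tris competes for the aldehydes. I'd go straight to this for a flow sensor.

Expect some initial loss of surface enzyme, and take your baseline only once the rinses are inactive. Then run ten cycles with the same peroxide standard, comparing initial rates and assaying each rinse.

If the signal falls while the rinses stay inactive, suspect peroxide inactivation. Keep peroxide around 0.1 mM or below, add ABTS first and rinse promptly. Leave azide out of all buffers because it inhibits HRP, and run a peroxide-free blank between readings to catch retained green product.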